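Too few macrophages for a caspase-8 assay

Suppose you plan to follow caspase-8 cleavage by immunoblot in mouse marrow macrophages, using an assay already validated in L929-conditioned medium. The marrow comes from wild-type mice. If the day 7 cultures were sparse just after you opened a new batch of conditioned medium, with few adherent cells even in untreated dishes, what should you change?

Most people would first test the new conditioned medium against an older batch, and that is the right move. Its M-CSF content varies between preparations, and a weak batch supports fewer macrophages.

A different worry applies when Cre is deleting caspase-8 during culture. Flox/null marrow in L929 medium has failed to give deficient macrophages, perhaps because early deletion kills progenitors and leaves cells that escaped it. Results with conditional caspase-8 marrow differ between labs, so such cultures need their own checks of yield, deletion and death. Your marrow is wild type. No gene is being removed, and there are no escapers to select.

1. Inspect the dishes for contamination, and check the incubator's temperature, carbon dioxide and water supply.
2. Prepare fresh marrow and count viable cells, so that a poor harvest is not mistaken for poor medium.
3. Divide that marrow equally between the new batch and a batch known to work. If none remains, use recombinant M-CSF as the positive control. Keep the serum lot and dishes the same.
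4. Include a dish with a larger proportion of the new conditioned medium, to see whether it is simply weak.
5. Feed on the normal schedule and count viable adherent cells on day 7.

Do not add necrostatin-1 to raise the yield. It cannot replace a missing growth factor, and it would interfere with RIPK1 signaling in the pathway you are studying.

If every condition grows badly, examine the serum and marrow handling next. If only the new batch fails, replace it or adjust its proportion, confirm your usual positive control, and carry on with the assay in L929 medium.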